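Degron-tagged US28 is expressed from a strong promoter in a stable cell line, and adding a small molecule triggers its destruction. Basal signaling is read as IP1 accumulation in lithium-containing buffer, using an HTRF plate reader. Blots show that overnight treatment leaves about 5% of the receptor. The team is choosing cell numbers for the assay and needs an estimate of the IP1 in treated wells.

Start with how IP1 arises. Unliganded US28 activates Gq, Gq activates phospholipase C, and lithium traps the resulting IP1. G protein, enzyme and lipid are all finite, so each extra receptor can add less than the one before.

Represent this as IP1 = B + M × R/(R + K). Here B is background, M is the plateau above it, R is relative receptor abundance, and K is the abundance giving half of M. Subtracting B and dividing by the untreated response cancels M:

S = R(1 + K)/(R + K).

Proportionality emerges only when K is much greater than 1. For abundant US28, a starting guess is 0.1, so R = 0.05 gives S of about 0.37. Plan for roughly a third of the receptor-dependent IP1, far above the 5% the blot suggests.

Saturation is a likely but unproven explanation, and K may differ in this format. Titrate the degrader, convert HTRF ratios to concentrations with the standard curve, and fit K against measured protein. Take B from receptor-negative cells, because wells with no detectable band may still signal.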